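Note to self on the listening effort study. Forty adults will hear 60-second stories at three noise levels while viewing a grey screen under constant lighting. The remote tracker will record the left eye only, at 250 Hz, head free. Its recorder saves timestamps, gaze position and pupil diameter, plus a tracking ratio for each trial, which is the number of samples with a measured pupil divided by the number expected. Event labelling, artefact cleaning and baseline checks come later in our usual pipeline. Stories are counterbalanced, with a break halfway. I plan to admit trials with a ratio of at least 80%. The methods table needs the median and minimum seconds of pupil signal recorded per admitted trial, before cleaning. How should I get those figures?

Each trial lasts 60 seconds at 250 Hz, so 15,000 samples are expected. The tracking ratio is the number with a measured pupil divided by that expectation, and each sample represents four milliseconds. Multiplying the ratio by 60 therefore gives seconds of measured pupil, provided the ratio and the table mean the same thing by signal.

They could diverge if the ratio counted only labelled fixations, or included interpolated blinks. Here, though, labelling and cleaning happen later, and the recorder counts pupil measurements directly. Some of those will be distorted by a half-closed lid, but they belong in a figure explicitly described as before cleaning. Only the left eye is recorded, so there is no ambiguity about whether one eye or both had to be visible.

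Free head movement may cause lost tracking or dropped samples. That would inflate a ratio based on samples delivered, but this denominator is samples expected, so those gaps already count as missing. Louder noise or fatigue could change blinking and hence which trials are admitted. That bears on the later comparison of conditions, but it does not alter how much signal an admitted trial contains. The stories all have the same length, and the break falls between trials, so one multiplier serves throughout.

The threshold means no admitted trial can have less than 48 seconds. That is a lower bound, and the table needs the minimum actually observed, which may be slightly higher. Recounting the raw samples would simply reproduce the recorder's numerator.

I will keep trials with a ratio of at least 0.80, take the median and minimum of their ratios, and multiply each by 60 seconds. The table will describe these as seconds of left-eye pupil signal per admitted trial before cleaning. I am very sure of this, because it follows directly from how the ratio is defined.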